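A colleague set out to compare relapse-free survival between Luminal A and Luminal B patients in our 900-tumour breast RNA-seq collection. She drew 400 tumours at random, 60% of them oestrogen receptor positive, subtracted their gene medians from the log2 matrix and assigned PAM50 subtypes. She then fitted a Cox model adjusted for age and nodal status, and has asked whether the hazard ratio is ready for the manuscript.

Labels like hers arise from picking the best-correlated centroid, often by a whisker. Another equally large draw would relabel about 5% of tumours, moving patients between her survival groups. She should treat the current calls as preliminary. Using all 900 tumours, she should compute each gene's mean log2 expression per subtype, average those means with equal weights, subtract that from the original values and reclassify. Repeating everything from ten draws should show disagreement near 1%. She can then refit the Cox model, although steadier labels do not guarantee better prognostic separation.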